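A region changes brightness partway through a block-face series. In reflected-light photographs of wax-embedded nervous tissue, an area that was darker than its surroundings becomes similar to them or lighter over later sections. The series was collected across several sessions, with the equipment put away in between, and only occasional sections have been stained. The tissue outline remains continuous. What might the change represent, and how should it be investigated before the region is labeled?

My first suspicion is a change in lighting between sessions. The brightness of wax-embedded nervous tissue depends on the angles between lamp, cut face and camera, and white matter reflects differently according to its fiber direction. Reassembling the equipment can therefore erase or reverse contrast in the same tissue. If you image the polarized surface reflection near Brewster's angle, about 57° from the normal, moving the lamp just a few degrees can swap gray and white matter brightness, probably by changing how much wax glare reaches the camera. Exposure changes alone can wash out contrast, but shouldn't reverse it.

The next possibility is real anatomy. A tract may turn, changing its reflectance while remaining the same tract, or the cuts may pass from gray into white matter. A continuous outline doesn't distinguish these. Uneven wax infiltration or a changed surface finish is less likely, and usually comes with chalky patches, knife marks or poor sections. A lesion needs histological evidence.

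Start by plotting the region's brightness relative to neighboring tissue against section number, marking session boundaries and blade changes. A step at a boundary, especially if other structures change too, points to the setup. Near Brewster's angle, stronger knife lines with fainter anatomy suggest the lamp moved toward exact alignment, while buried tissue showing through suggests it moved away. A gradual shift within one session, with borders that move coherently in a resliced stack, favors anatomy or fiber direction.

If the block remains, photograph one face with fixed manual exposure while moving the lamp around it and changing its elevation a few degrees at a time, including any polarizer settings you used. Reproducing the reversal without cutting shows that optics alone can explain it. If you suspect the surface, take a few sections with a fresh blade and photograph it again.

Then register the stained sections to their photographs and compare the region before, within and after the transition. If they miss it, stain saved sections with Luxol fast blue and cresyl violet to show myelin and cell bodies.

Label the region from histology, landmarks and continuity with an atlas, and mark the interval as uncertain if these can't settle it. Recheck any brightness thresholds for each session. For future sessions, mark the equipment positions and rephotograph the last face before cutting, which gives you a direct comparison across each break.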